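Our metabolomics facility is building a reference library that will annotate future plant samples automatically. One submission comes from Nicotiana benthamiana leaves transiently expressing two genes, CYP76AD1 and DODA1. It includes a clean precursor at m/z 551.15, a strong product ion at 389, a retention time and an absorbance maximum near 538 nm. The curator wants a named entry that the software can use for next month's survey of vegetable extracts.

Entering "betanin" would probably attach the wrong name to this retention time and mislabel later samples. The two enzymes yield betanidin, so the glucose must come from a host enzyme. This host appears to favor position 6 over position 5, making gomphrenin I the expected product, although evidence is thin. Moving glucose changes neither precursor nor fragment mass and barely affects color. Identification must therefore come from chromatography. Resolve gomphrenin I and betanin standards on C18, compare retention times, and spike the sample with each separately. Name the entry after whichever enlarges the peak without splitting it.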